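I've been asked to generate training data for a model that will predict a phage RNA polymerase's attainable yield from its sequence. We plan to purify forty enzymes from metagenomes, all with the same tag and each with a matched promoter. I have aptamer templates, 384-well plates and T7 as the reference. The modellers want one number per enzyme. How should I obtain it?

One number each tempts me to use one recipe for all, although these proteins come from all over. When things with different requirements go through a uniform procedure, those it happens to suit come out ahead. The same goes for assembling genes out of sequencing reads: light trimming serves some programs well and can leave another recovering far fewer, probably because it tolerates residual errors badly.

My equivalent of light trimming would be T7 buffer. Enzymes that dislike it would get falsely low labels, and the model could learn to steer us away from good producers.

I couldn't have deduced the particular danger, which is that mined phage polymerases sometimes peak tightly at about pH 6.5. Their labels would be roughly two to six times too small, and going down only to 7.0 could leave most of that error. Nobody knows how common this is, so all forty get pH 6.5 on the first plate.

I'll use 40 mM MES at 6.0 and 6.5, and HEPES at 7.5 and 8.0, then dilute everything into neutral dye buffer. Weak but active enzymes get half-unit steps from 6 to 9. Each label will be the best blank-subtracted signal divided by T7's best, with its pH recorded.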